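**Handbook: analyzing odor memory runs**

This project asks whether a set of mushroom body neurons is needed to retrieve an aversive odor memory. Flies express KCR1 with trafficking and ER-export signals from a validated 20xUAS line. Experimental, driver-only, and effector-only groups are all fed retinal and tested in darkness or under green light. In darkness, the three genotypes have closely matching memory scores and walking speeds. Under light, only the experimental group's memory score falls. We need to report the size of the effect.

1. Look at the unlit groups first. Strong expression of a trafficking-enhanced opsin sometimes impairs behavior before activation, which shrinks the apparent effect and is why Aion with these signals starts at 5xUAS. Here the unlit flies match both genetic controls, so the ordinary analysis applies.

2. Keep the 20xUAS line. It is the established starting point for KCR1, and there is no deficit to correct. An untested 5xUAS version might silence less well.

3. Subtract the mean lit score from the mean dark score for each genotype. The control differences estimate what green light does by itself.

4. Compare the experimental difference with each control difference, using a genotype-by-light interaction, and report confidence intervals. This isolates the effect of opening the channel. Count independently trained groups as replicates, since flies tested together are not independent.

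5. Provided odor avoidance and movement are intact under light, conclude that these neurons contribute to retrieval. Do not assume that any remaining memory is independent of them, because KCR1 silencing can be incomplete.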